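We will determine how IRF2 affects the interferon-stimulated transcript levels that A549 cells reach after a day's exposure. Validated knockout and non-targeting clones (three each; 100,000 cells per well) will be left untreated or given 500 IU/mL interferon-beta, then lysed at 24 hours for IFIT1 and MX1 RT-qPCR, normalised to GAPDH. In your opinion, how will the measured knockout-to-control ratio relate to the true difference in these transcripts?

I start with what relative RT-qPCR was built for: good RNA from comparable cell populations, targets that amplify equally well in each, and a steady reference. These clones should fit that description. Editing IRF2 leaves the IFIT1 and MX1 amplicons untouched, and both transcripts should be abundant after 500 IU/mL interferon-beta.

Could GAPDH move? A twofold shift between genotypes would distort my ratio twofold, but I see no good reason for IRF2 loss to do that. Any interferon effect on GAPDH should be small and largely shared between the lines.

I also wonder whether a single 24-hour sample could miss faster induction in the knockouts, if all the lines have levelled off by then. It could, but the stated quantity is the level reached after a day. If the lines have converged, a ratio near one is the correct answer, so this introduces no error.

I therefore expect the measured knockout-to-control ratio to reflect the true fold difference at 24 hours, within ordinary qPCR and clonal variation. I would compare the GAPDH-normalised treated samples directly and report the untreated ones separately. IRF2 loss may shift baseline expression, so dividing each line by its own baseline would measure fold induction instead of the level reached.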